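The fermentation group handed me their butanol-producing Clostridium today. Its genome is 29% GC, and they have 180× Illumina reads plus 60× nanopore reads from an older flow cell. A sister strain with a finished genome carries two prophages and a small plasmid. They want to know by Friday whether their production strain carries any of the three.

The usual route is to give everything to Unicycler and BLAST the contigs, but a negative result would be ambiguous. Unicycler starts from a short-read graph, and very AT-rich stretches may scarcely appear in it. A prophage could stay missing while sitting plainly in my nanopore reads. Neither depth nor a PCR-free library rules that out.

How worried should I be? Some labs get almost complete hybrids near 30% GC, others lose sequence, and there is little evidence overall. I need to check this strain.

My priority is a Canu assembly from the nanopore reads only. About 30× may suffice at low GC, but I'll subsample and see whether size and contiguity settle. With this older chemistry, I'll then run Pilon with the Illumina reads so that indels don't wreck the gene calls. Wherever those reads fail to map uniquely, I won't believe a frameshift.

I'll still make the hybrid, particularly because it may retain a small plasmid that Canu drops. After aligning the two and setting aside contaminants and duplicated contig ends, I'll work out (long-read length − hybrid length) / hybrid length. If the extra stretches have typical nanopore depth and hardly any Illumina depth, library bias is the likely cause. A small excess won't end the job, since one prophage barely changes the total.

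Next I'll annotate both and match the elements by nucleotide alignment, because frameshifts could spoil protein searches. Anything split or at a contig end gets flagged before I count it.

Then I'll map raw long reads to the sister strain. Coverage all along an element means we have it. No specific coverage supports absence, especially if reads run straight across an empty prophage insertion site.

On Friday I'll say "absent" only where Canu and the raw reads agree and the hybrid shows nothing either. Doubtful cases get "not detected in this assembly," with the method beside them.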